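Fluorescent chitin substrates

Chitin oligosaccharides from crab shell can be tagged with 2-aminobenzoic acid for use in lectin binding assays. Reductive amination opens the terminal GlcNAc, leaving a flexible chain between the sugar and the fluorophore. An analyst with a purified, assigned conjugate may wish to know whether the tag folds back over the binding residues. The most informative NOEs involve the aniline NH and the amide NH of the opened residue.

Record 1D spectra from pH 6 to about 10 at the NOESY temperature, sampling closely above 8.5, and choose the pH that best shows the weaker NH. Stopping near 8, as generic exchange rates suggest, can miss the optimum, because the aniline probably still exchanges through protonation and the amide can persist beyond 9. Include pH 9.4, but verify it for chitin, since it derives from one hyaluronan conjugate. Finally, compare proton and carbon shifts with those at pH 6. Close agreement supports using the structure near neutrality, whereas substantial changes may restrict it to alkaline solution.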